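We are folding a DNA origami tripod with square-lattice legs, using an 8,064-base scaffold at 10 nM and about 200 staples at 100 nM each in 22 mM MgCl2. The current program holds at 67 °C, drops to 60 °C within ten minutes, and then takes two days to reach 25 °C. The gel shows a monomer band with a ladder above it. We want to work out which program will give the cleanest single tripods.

The program rushes through the low sixties, where square-lattice struts can fold, and then lingers for two days. To see whether that time is useful, we need a signal that follows folding.

For small particles, scattered intensity is approximately proportional to ΣnM², where n is number concentration and M is mass. Staples outnumber scaffolds 2,000-fold but each has about 1/200 of the mass, so together they scatter only 2,000/200², or 5%, as much. Folding doubles M, ideally quadrupling intensity, although finite size and background reduce the rise.

A large rise therefore marks a folding temperature, and its plateau marks the required dwell. Beyond that, warmth probably adds mostly association, hence the ladder.

So denature at 67 °C and record with excitation and detection at 350 nm, cooling 1 °C per 30 minutes. Then program 15 minutes at 67 °C, only the rising steps (10–30 minutes each, or about an hour if still climbing), and rapid cooling to 4 °C.

Aggregation also increases ΣnM², and few designs have been examined, so confirm by gel and monomer imaging.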